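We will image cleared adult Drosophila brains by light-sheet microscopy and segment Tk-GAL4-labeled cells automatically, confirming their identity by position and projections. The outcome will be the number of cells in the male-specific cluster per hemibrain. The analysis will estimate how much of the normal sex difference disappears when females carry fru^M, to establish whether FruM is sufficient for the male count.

Carriers will not be pooled. For unknown reasons, fru^M/+ females show an incomplete labeled cluster, whereas females carrying fru^M over the fru^4-40 deficiency match males, so pooling would underestimate FruM's effect. We will breed both and compare each with males and noncarrier females labeled with the same tools. Insertions at fru will count toward genotype, since fru^FLP is hypomorphic on limited evidence. The shortfall is established only for this cluster, so any others will need their own comparison. The primary sufficiency test will be fru^M/fru^4-40 females against males.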